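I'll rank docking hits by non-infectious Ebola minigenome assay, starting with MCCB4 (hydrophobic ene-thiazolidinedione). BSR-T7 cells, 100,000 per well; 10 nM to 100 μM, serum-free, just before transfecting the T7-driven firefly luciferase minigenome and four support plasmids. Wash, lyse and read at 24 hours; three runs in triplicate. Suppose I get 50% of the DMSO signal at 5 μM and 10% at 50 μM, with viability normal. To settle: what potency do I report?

Dose-response analysis assumes a compound that stays dissolved and lowers the reporter through the process being measured. A hydrophobic ene-thiazolidinedione merits examination on both counts.

Precipitation or binding to plastic and transfection lipid could reduce the free concentration, while the absence of serum removes albumin binding. However, a curve with half inhibition at 5 μM and a Hill slope of one predicts 9% remaining signal at 50 μM, almost exactly the supposed result. There is no sign of a solubility ceiling, although the concentrations remain nominal.

The compound is also a potential Michael acceptor, so it might disable luciferase or T7 polymerase. To explain the result, it would have to remove much of their activity at 5 μM while sparing cell viability at ten times that dose. Such acceptors are generally weak and reversible, intracellular glutathione is millimolar, and washing and lysis dilute free compound before reading. Indiscriminate reactivity is therefore unlikely to dominate. Selective interference with the reporter or transfection is not excluded by viability, and a T7-driven luciferase plasmid tested under identical conditions would check it before any claim about the docked target.

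The potency to report is an EC50 of about 5 μM for inhibition of minigenome reporter activity, with the confidence interval from the full curves, specifying BSR-T7 cells, serum-free dosing and a 24-hour readout. About 90% inhibition occurs at 50 μM without loss of viability. This is a suitable cellular potency for ranking hits tested the same way.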